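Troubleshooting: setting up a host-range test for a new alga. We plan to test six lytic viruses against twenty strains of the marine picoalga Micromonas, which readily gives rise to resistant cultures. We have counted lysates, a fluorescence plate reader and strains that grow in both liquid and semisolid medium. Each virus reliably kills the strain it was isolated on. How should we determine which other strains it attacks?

The usual approach is to add virus to liquid cultures and call the survivors resistant, but survival shows only that no lysis was detected at that dose with that readout. In Ostreococcus tauri with its type 2 viruses, weakly susceptible strains can clear in soft agarose without lysing in liquid, and a liquid screen can miss up to about half of their plate positives. The cause is unknown. In Micromonas this is a risk to check, and its size and direction may differ.

1. Screen the panel in one format. Add the other for weak responders and every negative that your conclusion depends on. Checking only the isolation hosts can hide the problem, because the formats can agree on highly susceptible strains. Allow a few plates or wells and about two weeks.
2. Keep lysates, starter cultures, light and temperature the same in both formats.
3. For plates, embed cells in medium with 0.15% agarose, spot 3 µl of lysate in duplicate, and score clearing at 7 days.
4. For liquid, prepare triplicate 200 µl cultures with 10^6 cells per ml and 10^7 virus particles per ml. Follow chlorophyll fluorescence against uninfected controls for 15 days. Read the whole curve, since lysis can be slow or followed by regrowth.
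5. Report each assay separately with its dose. Running both catches more positives but does not establish which reflect productive infection.
6. Where they disagree, repeat both with tenfold dilutions and a virus-free filtrate control. Discrete plaques indicate propagation, while clearing only in concentrated spots leaves infection unconfirmed. If a higher dose produces lysis in liquid, try standardising the dose first.

If the subset agrees, keep the cheaper assay and state its format and dose. If it disagrees reproducibly, or the exact host range is your main result, test all twenty strains both ways.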